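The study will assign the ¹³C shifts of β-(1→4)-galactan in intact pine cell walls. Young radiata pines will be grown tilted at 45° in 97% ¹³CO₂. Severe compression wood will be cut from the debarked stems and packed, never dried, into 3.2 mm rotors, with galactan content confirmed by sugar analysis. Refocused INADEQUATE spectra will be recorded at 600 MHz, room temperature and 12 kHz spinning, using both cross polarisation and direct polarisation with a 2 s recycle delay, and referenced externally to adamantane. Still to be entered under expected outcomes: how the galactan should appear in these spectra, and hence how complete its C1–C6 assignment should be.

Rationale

The familiar expectation for β-(1→4)-galactan is a set of sharp signals under direct polarisation with a short recycle delay, and little under cross polarisation. That behaviour belongs to pectic side chains moving freely in hydrated primary walls. In severe compression wood, the galactan lies mainly in the outer S2 layer, which is also heavily lignified. Keeping the wood wet preserves native motion but cannot free chains embedded in lignin. Much of the galactan should therefore cross polarise, give broader lines and be partly saturated at a 2 s delay.

Sensitivity is unlikely to limit the assignment, since galactan is abundant in this tissue, its content will be confirmed, and wood formed during tilting will be highly enriched. Spinning at 12 kHz corresponds to about 80 ppm, well beyond the separation of any bonded galactose carbons, so rotational resonance is immaterial. External referencing could introduce a small common offset without altering connectivities.

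Overlap matters more, because restrained galactan shares its spectrum with cellulose and galactoglucomannan. Approximate expected shifts for C1 to C6 are 105, 73, 74, 78, 75 and 62 ppm. The C1–C2 pair, near 178 ppm in the double quantum dimension, almost coincides with that of cellulose, while C5–C6, near 137 ppm, falls among surface cellulose and mannan signals. C4 is more distinctive, and its correlations near 152 to 154 ppm should locate C3 and C5, although these two may merge. Tracing outward from them leads into the crowded regions.

The expected outcome is thus galactan seen chiefly by cross polarisation, with a secure C4, probable C3 and C5, and only tentative C1, C2 and C6. Predominant rigidity is likely rather than certain, and a mobile minority may well give a complete, sharp sequence under direct polarisation. Any such sequence will be reported as belonging to that fraction alone, since its shifts need not match those of the embedded chains. For the bulk of the galactan, the plan should promise a partial assignment.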